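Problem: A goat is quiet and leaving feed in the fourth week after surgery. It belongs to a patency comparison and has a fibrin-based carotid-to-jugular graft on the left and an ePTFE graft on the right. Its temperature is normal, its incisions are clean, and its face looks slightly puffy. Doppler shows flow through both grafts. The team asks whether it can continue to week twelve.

This picture can develop when tissue thickens at both venous anastomoses, which either material can provoke. The head then drains poorly, and the brain can swell while both grafts still flow.

Call the veterinarian immediately, image both jugular outflows, and apply your humane endpoints without waiting for occlusion. Scan the other goats too, referring any with narrowing on both sides even if they seem well. Give future animals a single graft and spare the other jugular.

Not every laboratory sees this complication, so verify it through vein and brain histology after any death.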